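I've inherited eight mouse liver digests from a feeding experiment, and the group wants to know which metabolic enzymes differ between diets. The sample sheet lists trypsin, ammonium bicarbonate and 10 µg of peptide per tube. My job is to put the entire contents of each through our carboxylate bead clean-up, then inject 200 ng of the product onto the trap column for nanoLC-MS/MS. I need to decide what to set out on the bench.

Do I need a carrier? That question arises when only about 10–250 ng goes onto the beads, where a little adsorption can remove a meaningful share. There, 0.01–0.1% polyethylene glycol of mixed lengths is worth adding beforehand. But my 200 ng is just the injection. The beads receive the full 10 µg, and at that load I expect no identification gain from a carrier. I'll set out the usual reagents, bind at 95% acetonitrile, wash twice with acetonitrile and elute twice in 2% acetonitrile, exactly as we always do.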